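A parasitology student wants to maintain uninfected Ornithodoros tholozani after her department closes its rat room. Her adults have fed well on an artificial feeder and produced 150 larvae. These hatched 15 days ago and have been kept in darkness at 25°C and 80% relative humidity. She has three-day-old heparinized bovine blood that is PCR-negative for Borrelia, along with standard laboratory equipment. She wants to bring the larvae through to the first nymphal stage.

**1. Most people would first try an hour on the adults' membrane feeder. Why is that likely to disappoint?**

Although natural meals are brief, these larvae do not readily feed through artificial membranes, apparently because they are too small to attach. Without a meal, they cannot become nymphs.

**2. What should she do instead?**

She should immerse them, since they can survive and feed while lying in blood. At 14–32 days old, they go in groups of five into 1.5 mL conical tubes containing 100 µL of blood, and stay overnight in a 35°C bath. She then removes the blood, rinses them three times with phosphate-buffered saline, and dries them on tissue. Engorged larvae return to the incubator in separate ventilated tubes, and unfed ones get another attempt a week later.

**3. When should she extend this to the whole colony?**

She should wait until a few initial tubes have produced nymphs. The conditions work but have not been optimized, so she should record immersion hours, engorgement, deaths and moults.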